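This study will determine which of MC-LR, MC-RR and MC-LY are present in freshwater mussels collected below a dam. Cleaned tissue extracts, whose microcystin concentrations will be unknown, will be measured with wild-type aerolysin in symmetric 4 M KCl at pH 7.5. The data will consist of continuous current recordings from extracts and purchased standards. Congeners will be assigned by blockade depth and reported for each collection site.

Loading will be checked before any congener is assigned. Running extracts as strong as possible to gain events would risk spoiling them, because excess MC-LR or MC-LY produces two-level blockades that hinder identification and often fail to clear. This occurs at 2 µM for MC-LR and at only 50 nM for MC-LY. Dilution restores usable events for both, but behaviour in mussel extract isn't established, so every extract will receive its own check.

1. Standards will be recorded separately, with MC-LR and MC-RR at 50 nM and MC-LY at no more than 25 nM.

2. All recordings will use 160 mV. Although MC-LR and MC-RR separate best at 100 mV, MC-LY events there are too long and sparse for reliable histograms. That evidence is qualitative, and 160 mV is adopted as a working value at which all three can be distinguished.

3. Each extract will be recorded before and after dilution, with voltage and salt held constant. No further extract will be added before the raw trace has been read.

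4. For each recording, we will count events that have two levels or fail to return to open current, and divide by the total number of events. This will precede any software filtering that could discard them.

5. If that fraction falls on dilution, the lower concentration will be used, with further dilution if two-level blockades remain. If events have one level and clear at both concentrations, the original will be retained.

6. A low count alone will not be treated as overload, and dilution will not be expected to raise it. Where events are scarce but clean and clear promptly, we will try extending the recording.

7. Depth histograms will be compared with the standards. MC-RR splits into two populations at 140–200 mV, so both of its peaks will be assigned to that one congener.

Site results will be based on recordings with single-level events that clear, and each will be reported with its dilution factor.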